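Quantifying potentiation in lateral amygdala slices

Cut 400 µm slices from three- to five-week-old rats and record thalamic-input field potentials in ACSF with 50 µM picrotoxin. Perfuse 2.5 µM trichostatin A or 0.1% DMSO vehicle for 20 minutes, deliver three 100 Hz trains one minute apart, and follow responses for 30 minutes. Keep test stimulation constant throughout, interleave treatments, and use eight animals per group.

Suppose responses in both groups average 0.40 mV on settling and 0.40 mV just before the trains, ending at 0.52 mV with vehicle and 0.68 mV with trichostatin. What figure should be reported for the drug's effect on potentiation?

Expressing potentiation as a percentage of the baseline field response is a practice developed largely in the hippocampus, where aligned cells and layered inputs allow a dendritic synaptic potential to be measured separately from the population spike. The lateral amygdala lacks that layering, so its field response mixes synaptic current with cell firing, particularly when picrotoxin removes inhibition. Amplitude therefore need not scale exactly with synaptic strength. This would distort the group comparison most if the groups began at different points on their input–output curves. Here they start at the same amplitude, with constant stimulation and interleaved treatments, so there is little reason to expect that. The mixed signal limits claims about mechanism, but still provides a valid measure of field potentiation.

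A second possibility is that trichostatin increases transmission or excitability by itself, inflating the apparent potentiation. Responses are 0.40 mV both on settling and just before the trains, so there is no baseline shift to correct. A delayed effect independent of the trains would have to add 0.16 mV, or 40% of baseline, within the next half hour to explain the difference, after adding nothing in the first 20 minutes. An untetanised recording could exclude this formally, but it is an unlikely explanation.

The ordinary calculation therefore applies. Vehicle responses reach 0.52/0.40, or 130% of baseline, and trichostatin responses reach 0.68/0.40, or 170%. The figure to report is an increase of 40 percentage points in field-potential potentiation at 30 minutes, from 30% to 70% above baseline. That corresponds to about 2.3 times the vehicle potentiation. Its confidence interval should come from responses normalised to each slice's own baseline, with the animal as the unit.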